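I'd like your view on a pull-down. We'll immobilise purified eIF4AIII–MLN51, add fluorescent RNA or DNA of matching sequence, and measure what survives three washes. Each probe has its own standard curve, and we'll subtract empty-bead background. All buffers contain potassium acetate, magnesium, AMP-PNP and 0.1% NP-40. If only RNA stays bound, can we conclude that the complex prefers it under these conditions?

Unequal labelling would be most people's first thought, but separate standard curves take care of that. You are also washing an enzyme whose grip depends on its nucleotide cycle, and such enzymes can drop real substrates if they keep cycling or sit in a weakly binding state. DDX43, for example, releases RNA when given ATP. Its Argonaute partner is better recovered with wild-type bait in 1 mM EDTA, without magnesium or ATP, while the tempting E→Q trap weakens that interaction.

To mislead you, though, the buffer would have to favour release. Yours supplies AMP-PNP throughout. This analogue isn't hydrolysed, and it is known to make this particular purified complex hold RNA far longer. Both probes therefore meet the enzyme in its tightly binding state.

So yes, that result would support a preference for RNA under your conditions. Run the assay in the buffers you describe.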